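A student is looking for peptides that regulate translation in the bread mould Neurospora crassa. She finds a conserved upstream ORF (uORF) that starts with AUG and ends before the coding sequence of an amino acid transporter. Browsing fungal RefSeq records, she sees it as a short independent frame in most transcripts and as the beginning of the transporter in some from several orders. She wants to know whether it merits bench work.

Question 1. Most people would first discard anything fused to the main ORF in distant species. Why is that unsafe?

Answer. A gene with a regulatory uORF may also produce fused splice variants. In plants, about a quarter of a real regulator's homologous transcripts can be fused, across diverse lineages. A protein fragment can look the same, so widespread minority fusion cannot decide the matter.

Question 2. What should she measure instead?

Answer. She needs the fusion ratio, judged against known regulators. She searches RefSeq transcripts with the uORF by tBLASTx, allowing E-values up to 2000. She keeps transcripts that also match the main ORF at E below 0.1, in frame within their largest ORF. A uORF match inside that ORF, in any frame, counts as fused, and any other counts as separate. The ratio is fused / (fused + separate), from at least ten transcripts.

Plant candidates are set aside at 0.3 or more, but she must first score established fungal regulators, such as the arginine attenuator peptide, and pick a cutoff that retains them. She then requires conservation of the same peptide region in three or more orders, with median pairwise Ka/Ks below 0.5 using one sequence per order. Finally, she checks protein databases and annotated splice variants, flagging widespread fusion as ambiguous.

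Question 3. What if her candidate only just passes?

Answer. It is unresolved and worth testing. The cutoff has no measured error rates, support near it comes from one plant family, and low Ka/Ks fits either explanation. She should compare a native leader reporter with one whose conserved region is frameshifted, restoring the frame before the stop. She divides activity by a co-transfected control, then by normalized reporter mRNA. Higher mutant translation supports sequence-dependent repression. No difference is inconclusive, because regulation might need a particular metabolite.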